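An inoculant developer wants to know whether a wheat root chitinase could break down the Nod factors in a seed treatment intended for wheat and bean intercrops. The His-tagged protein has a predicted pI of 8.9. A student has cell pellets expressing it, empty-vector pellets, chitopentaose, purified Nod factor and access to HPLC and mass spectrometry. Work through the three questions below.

**1. What would most people try first, and why might it mislead?**

They would extract at pH 8, assay in acetate at pH 5 and use chitopentaose to show that the enzyme works. Yet a chitinase handled this way can digest oligomers while its ability to cleave Nod factors goes undetected. The additive could wrongly be declared resistant. Unsuitable assay pH and instability near the pI are both plausible explanations.

**2. What should the student do?**

The essential move is to change extraction, handling and assay buffer together.

- Break the cells cold at pH 7.5 in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole.
- Bind to nickel resin and wash with the same buffer containing 20 mM imidazole. Elute in 1.5 resin volumes containing 600 mM imidazole, readjusted to pH 7.5.
- At once, add an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. This takes about 0.47 volumes, which should be checked beforehand on blank buffer.
- Estimate concentration against BSA on a gel. Use the protein fresh, since strong dilution makes dialysis unnecessary.
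- Combine 0.25 µg/mL enzyme, 60 µM Nod factor, 10 µg/mL BSA and 0.5% DMSO in 100 µL of 25 mM potassium phosphate, pH 7.0. Hold at 37 °C for 12 hours, treating the empty-vector preparation identically.
- Extract with 100 µL of n-butanol, dry the upper layer and dissolve it in minimal DMSO.
- Run on C18 in 35% acetonitrile with 40 mM ammonium acetate, and identify acylated fragments by mass spectrometry.

**3. Would another negative settle the matter?**

It would not, because the recipe rests on a single enzyme and some relatives work at pH 5. The student should test one fresh batch at pH 5, 6 and 7, add more enzyme with imidazole-matched controls, and try other Nod factor structures in the treatment.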